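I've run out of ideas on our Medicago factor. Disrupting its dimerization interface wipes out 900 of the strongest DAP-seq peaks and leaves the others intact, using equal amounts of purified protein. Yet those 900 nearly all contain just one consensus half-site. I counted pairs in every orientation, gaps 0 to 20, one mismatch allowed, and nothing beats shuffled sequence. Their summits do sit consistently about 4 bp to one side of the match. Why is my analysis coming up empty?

Your search probably fails because it demands two near-consensus half-sites, while the second subunit sits on something else. In a tight dimer it may prefer different bases altogether, or protein contact may hold it on a site with several mismatches. The offset fits: if summits mark the dimer's centre and you measured from the match's centre, the second site should be centred about 8 bp away on that side, so half-sites of 7 or 8 bp would nearly or actually touch.

1. Learn that second site first, without assuming it resembles the consensus. Align the 900 on the oriented half-site and plot base frequencies for 20 bp either side, using unaffected peaks of similar height as the comparison. Look for a flank preference unlike the half-site, or altered bases at its edge, and run STREME on the flanks with the unaffected set as the control. Try building a full-length matrix from 600 peaks. In the other 300, matches should beat shuffled sequence and fall sharply when you change the informative bases in its second half. If the peaks are too few, use SELEX with full-length protein and long random inserts.
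2. The second site may simply be degenerate or overlapping. Score each offset and orientation with the half-site PWM, without a threshold and allowing negative gaps. A shift in scores at one spacing identifies the arrangement, and you can build a composite matrix from that alignment. No shift still leaves an altered site possible.
3. The second subunit may instead recognize DNA shape or mainly contact the backbone. If the logo is flat, compare dinucleotide content and predicted minor groove width with DNAshapeR.

Before any of this, confirm that the offset follows motif orientation and is absent from the unaffected peaks. If it follows genome coordinates or appears in both sets, check whether you measured from the match's start, which could easily produce 4 bp.

The deciding experiment is a gel shift on two or three 40 bp probes from the lost peaks. Titrate wild-type and interface-mutant protein against the native probe, a core mutant, a replacement of each flank in turn, and a version with a consensus second half-site. Replacing the summit-side flank should weaken the wild-type dimer while largely sparing mutant monomer binding. Consensus should improve a merely degenerate site, but may weaken the dimer if that half prefers different bases. If that is unclear, DNase I footprinting will locate the extra contact without needing a motif.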